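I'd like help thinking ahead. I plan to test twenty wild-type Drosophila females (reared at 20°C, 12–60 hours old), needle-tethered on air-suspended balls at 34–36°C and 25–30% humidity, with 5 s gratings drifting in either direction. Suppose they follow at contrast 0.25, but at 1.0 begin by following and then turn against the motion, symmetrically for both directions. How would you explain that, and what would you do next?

I'll start with what the fly goes through. She is moved from 20°C, probably chilled for tethering, and placed in dry air about 15°C warmer than she is used to. Being tiny, she warms within a minute or so and walks vigorously. Over tens of minutes she loses water and mounts a heat-shock response, so a long session could leave her flagging.

Could that heat produce the reversal? It would have to spare following at low contrast, spare the start of each high-contrast trial, and then reverse her steering in whichever direction the grating dictates. Heat escape or exhaustion should instead give undirected turns or weaker walking. Temperature could alter the speed and strength of visual adaptation, but her normal following shows that she still sees and steers, so I doubt heat is the main cause. A crooked tether also fails as an explanation, because it would favour one side.

Within a trial, her T4 and T5 motion detectors respond quickly and she turns with the grating. Over the next few seconds, strong stimulation seems to recruit something slower and opposing. Simple adaptation would only bring turning towards zero, so crossing zero suggests an opposing pathway that overtakes the fading following response. At contrast 0.25, it never wins.

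I would read this as real, contrast-dependent anti-directional turning, probably arising downstream of motion detection. Next I would interleave contrasts from 0.25 to 1.0, lengthen some trials, and measure when turning crosses zero, checking the traces for smooth turning versus saccades. Comparing early and late trials, and adding a group at about 25°C, would show how much her condition modulates it. Then I would silence T4/T5, expecting both phases to disappear, and probe downstream lobula plate cells such as HS and CH to find where the sign changes.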